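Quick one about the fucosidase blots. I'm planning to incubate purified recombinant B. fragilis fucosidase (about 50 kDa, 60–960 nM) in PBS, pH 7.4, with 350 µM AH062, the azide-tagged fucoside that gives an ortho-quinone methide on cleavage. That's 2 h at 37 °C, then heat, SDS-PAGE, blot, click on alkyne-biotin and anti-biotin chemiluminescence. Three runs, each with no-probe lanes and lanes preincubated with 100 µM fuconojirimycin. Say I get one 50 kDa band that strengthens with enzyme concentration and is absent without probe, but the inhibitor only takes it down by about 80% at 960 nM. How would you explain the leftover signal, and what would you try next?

The leftover signal has to be read against the kinetics of the competition. Fuconojirimycin binds reversibly, whereas labelling is covalent and accumulates for two hours. The inhibitor is in roughly 100-fold excess over enzyme, so it is not being used up, but whenever it dissociates, the 350 µM probe can enter. If the uninhibited reaction plateaus through probe consumption or enzyme inactivation, or its band saturates the detector, even a few percent residual activity could give 20% of the signal.

A released quinone methide can also diffuse and label neighbouring proteins. That would matter in a lysate, but here the only abundant protein is the fucosidase, and the band matches its mass. Transfer between enzyme molecules still requires cleavage, so it offers no separate escape from inhibition.

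Labelling without catalysis is another possibility, for example through probe breakdown during heating. The blank no-probe lanes exclude direct sticking of the detection reagents, but do not test this. It would need to supply a fifth of the full signal to explain the remainder, which is less likely than residual turnover for an aryl glycoside that should be fairly stable at neutral pH.

The likeliest reading is therefore activity-dependent labelling with incomplete competition by a reversible inhibitor. The next experiment is to titrate fuconojirimycin from 100 µM to about 1 mM at 960 nM enzyme, and to shorten the incubation to 10–30 minutes, using unsaturated exposures and a dilution series of labelled enzyme for quantification. Both changes should increase the percentage inhibition. Enzyme denatured before probe addition, or a catalytically inactive mutant, would define the background. Only a signal that persists in those lanes and resists more inhibitor would point to nonenzymatic labelling, in which case excess probe should be removed before heating.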